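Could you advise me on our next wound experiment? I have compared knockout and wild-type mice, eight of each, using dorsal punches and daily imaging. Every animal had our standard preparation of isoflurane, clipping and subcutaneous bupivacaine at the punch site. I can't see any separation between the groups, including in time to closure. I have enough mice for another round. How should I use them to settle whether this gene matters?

Most people would start by enlarging both groups, but that could just measure a biased answer more precisely. Your bupivacaine may slow the first several days of healing and bring wild types level with knockouts, with no change in closure time. Not every lab sees slowing, so spend the mice on finding out whether yours does.

Run four arms together, randomising each genotype to saline or bupivacaine. Ask your vet for another analgesic that all four can share, bearing in mind that it too might affect repair.

For each mouse, divide daily area by starting area and take the trapezoidal area under that curve through day 5. Your key estimate is the genotype gap with saline minus the gap with bupivacaine, with a confidence interval. Size the arms for that contrast using your existing variance.

If wild types lag on the drug and the gap contracts, you have evidence of masking, and should confirm the deficit by rescue. If the saline curves also match, with a tight interval, a negative conclusion for this strain is reasonable. Until then, the question stays open.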